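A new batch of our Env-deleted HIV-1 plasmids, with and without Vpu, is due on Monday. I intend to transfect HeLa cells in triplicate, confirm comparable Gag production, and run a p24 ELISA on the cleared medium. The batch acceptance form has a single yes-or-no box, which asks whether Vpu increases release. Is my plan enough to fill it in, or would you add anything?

Your plan is enough. Extra work is needed when someone wants to state how many times more particles are released. In HeLa cells, the Vpu effect is about 5–8-fold in clarified medium and can be about 20-fold in pelleted material. Labs get differing results, so a claim about its size in particles calls for checking input, pellet and remainder in your own hands.

Your form asks only for the direction of the effect. Medium and pellets agree that Vpu increases release from these cells. Whether the difference in size comes from free antigen or from sample handling, the answer in the box is the same, and a long spin would add nothing to that decision. You are already checking Gag production, which guards against mistaking a better transfection for better release.

Go ahead with the triplicates, keep the readings within the standard curve, and file them as supernatant p24. If production is comparable and the Vpu wells are consistently higher, tick yes.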